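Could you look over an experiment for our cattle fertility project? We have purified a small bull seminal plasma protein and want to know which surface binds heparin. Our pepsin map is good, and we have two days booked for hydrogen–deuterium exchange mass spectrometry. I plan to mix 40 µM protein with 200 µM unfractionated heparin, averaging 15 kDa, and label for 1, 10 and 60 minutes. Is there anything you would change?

A quick run of that design could label the entire protein as the binding site. Long heparin chains collect several proteins each and may aggregate them, so even an equimolar mixture can spread protection everywhere and cost you peptides.

Put the protein in excess instead, beginning with five proteins per chain. Heparin in mg/mL equals protein in µM times chain mass in kDa, divided by 1000 times the ratio. You need 0.12 mg/mL for 5:1, plus a 2:1 sample at 0.30 mg/mL and a heparin-free control.

Verify binding by size exclusion in your labeling buffer. Add a 15-second exposure, since protection may have faded by one minute. Spend day one comparing deuterated samples for coverage, envelope shape and uptake. Then use the lowest heparin level giving repeatable, localized protection with good coverage. Go lower if everything is protected, and edge upward if nothing is.

Trust regions that appear at 5:1 and deepen at 2:1, then test them by mutation. Experience differs between laboratories, so let your pilot settle the ratio.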